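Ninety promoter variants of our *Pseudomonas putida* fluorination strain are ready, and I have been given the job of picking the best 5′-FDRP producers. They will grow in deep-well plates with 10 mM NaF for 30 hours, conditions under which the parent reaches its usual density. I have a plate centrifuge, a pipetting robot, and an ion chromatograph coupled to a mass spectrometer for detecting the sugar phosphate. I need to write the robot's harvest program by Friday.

Most people would aspirate the medium to waste and extract the pellets, trusting charge to keep the product inside. Here that would probably discard most of the 5′-FDRP. Fluoride can damage membranes even at normal culture density, though export may also contribute to release. I will have the robot save supernatants and washes in fresh plates, then assay them alongside the cell extracts. For each well, I will sum concentration × volume ÷ spike recovery across the three fractions and rank by total per dry biomass, since the split may vary between variants.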